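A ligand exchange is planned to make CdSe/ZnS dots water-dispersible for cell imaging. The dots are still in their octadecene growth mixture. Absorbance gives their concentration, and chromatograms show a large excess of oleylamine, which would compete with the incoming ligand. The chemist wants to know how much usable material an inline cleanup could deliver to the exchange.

Use methanol to load the crude onto nonporous, octadecyl-silanized beads. The reason follows from a balance: dots delivered equal dots fed, times the fraction captured, times the fraction surviving washing and elution. Capture depends on oil wetting the beads, since bare precipitates do not attach. Immiscible methanol preserves that oil, while ethanol dissolves more of it, lowering the first fraction. The same solvency makes ethanol the better cleaner but threatens the second fraction. Hence capture, wash with methanol, apply ethanol briefly, and elute with hexane. Size the exchange from the eluate's measured absorbance and volume.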